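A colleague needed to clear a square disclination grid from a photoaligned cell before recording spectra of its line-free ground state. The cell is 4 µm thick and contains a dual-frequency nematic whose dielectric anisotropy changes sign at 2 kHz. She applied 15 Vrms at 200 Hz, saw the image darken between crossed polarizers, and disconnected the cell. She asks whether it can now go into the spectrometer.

It may still contain lines. Darkness under voltage shows that the bulk stood upright, but the grid can partly return once the field is gone. She should destabilize it first by sweeping from 6 kHz to 1 kHz at about 8 Vrms over tens of seconds. Passing through the 2 kHz crossover excites strong director fluctuations that break up the lines. She should then hold at 1 kHz until the cell is mostly vertical and clear, and switch off. Failure rates are unknown, so she should examine the relaxed cell, also without polarizers, before taking spectra.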